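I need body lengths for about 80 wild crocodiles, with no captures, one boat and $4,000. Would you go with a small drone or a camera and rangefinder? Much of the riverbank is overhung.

I'd go with the camera and rangefinder, because you can shoot under branches that would hide animals from a drone. Measure head length and convert it, since you'll rarely see a whole, straight crocodile.

1. Spend about $1,800 on a used body and 400 mm lens and $500 on a rangefinder accurate to half a metre or better, leaving the rest for fuel.
2. Calibrate on a marked board across your working distances, using one focal length throughout.
3. Shoot side-on from about 20 to 40 m at 1/1000 s, while a partner ranges the head, taking care not to hit foliage. A head can look side-on in one photo yet be angled enough to measure short, so shoot bursts as you drift past and keep the three to five ranged photos per animal that are most square to the camera. If you only get one angle, flag that length as possibly low.
4. Measure from snout tip to the rear of the cranial platform. Total length is roughly seven times that, but use an equation for your species with matching landmarks.
5. Check the conversion on any fully visible baskers, and allow roughly 10% error per animal.

A drone is better if enough animals bask on open sandbars and you can get permission. Shooting straight down from 30 to 40 m gives total length directly, though it may skew your sample towards large animals.

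Go at low water on cool, sunny mornings, when most are hauled out. Cover each stretch once, logging GPS positions and distinctive markings, so that you don't measure the same animal twice.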